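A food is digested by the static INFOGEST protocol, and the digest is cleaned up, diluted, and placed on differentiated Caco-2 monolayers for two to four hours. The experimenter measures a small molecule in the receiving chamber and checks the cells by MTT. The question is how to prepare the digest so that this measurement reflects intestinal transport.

Measured transport includes leakage, and living cells can leak. Normal MTT therefore cannot validate a preparation. Enzyme size cannot either, because 10 kDa filtrates can sharply lower transepithelial resistance at 1:10. Use 3 kDa, which generally preserves it at that dilution.

Handling also changes resistance, so divide the treated after/before ratio by the medium-only ratio. Require at least 0.80, plus 80% of control viability, or dilute further. Tolerance of 1:5 varies by food. Since results differ between laboratories, check each food and exposure time yourself.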